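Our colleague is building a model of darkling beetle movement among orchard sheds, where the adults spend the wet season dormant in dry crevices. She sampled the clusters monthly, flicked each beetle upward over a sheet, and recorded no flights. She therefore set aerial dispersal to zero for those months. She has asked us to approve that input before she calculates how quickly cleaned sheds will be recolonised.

The zero is not yet justified, and every recolonisation estimate would inherit it. A flight score reflects willingness as well as ability. Being flicked upward may prompt nothing in a dormant beetle with working wings, making a capable population appear wholly flightless.

She should remeasure with a stimulus that matters to animals seeking dry crevices:

1. Half submerge an earthen tile in a tray, leaving a wet island that touches no wall. The wetness supplies a reason to go, and the moat blocks departure on foot.
2. Release roughly 20 randomly chosen adults onto it.
3. Tally fliers, stayers and water entries separately, over a fixed period comfortably longer than the slowest takeoff in a pilot.
4. Do this each month until dormancy has ended.

Any takeoff refutes complete flight loss. However, the fraction flying is not a dispersal rate, since it measures neither endurance nor how often undisturbed beetles leave. The technique has only qualitative backing, so blank results call for a check with active adults. Meanwhile, she should run the model with nonzero dispersal values too.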